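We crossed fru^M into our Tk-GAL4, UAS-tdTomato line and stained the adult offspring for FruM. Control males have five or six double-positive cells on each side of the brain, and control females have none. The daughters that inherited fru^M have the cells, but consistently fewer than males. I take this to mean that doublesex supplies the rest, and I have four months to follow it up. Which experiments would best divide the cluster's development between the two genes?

Spend the first part of that time changing the second fru allele. Your daughters are presumably fru^M/+, a genotype in which this cluster is incompletely specified. Females with fru^M over the fru^4-40 deficiency reach male cell number and gross morphology with no manipulation of dsx, so your shortfall is not yet evidence for that gene.

It is tempting to assume that the two kinds of female are equivalent, because each has one FruM-producing copy. So do +/fru^4-40 males, whose neurons are normal. Copy number does not predict the outcome, and the actual mechanism remains open.

First, establish a reporter stock carrying fru^4-40. Check your insertion sites, because anything on the third chromosome may have to be recombined with the deficiency.

Second, generate fru^M/fru^4-40 females and fresh fru^M/+ females, and keep them as distinct groups. Raise them beside females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. Include fru^F/fru^4-40 males to ask whether FruM is required.

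Third, keep tdTomato as the reporter throughout, since counts vary somewhat with the reporter. Should you need an intersection, use Otd-nls:FLPo with one FLP-dependent reporter in every group. The hypomorphic fru^FLP knock-in cannot stand in for either the wild-type chromosome or the deficiency.

Fourth, count cells per hemibrain, confirming identity by FruM and projection pattern. Note weakly labeled cells so that reduced driver activity is not mistaken for absence. Run an ANOVA with Tukey's comparisons on the full genotypes.

Fifth, trace the arbors, align them to a standard brain, and measure the volumes of the major branches.

Finally, decide about dsx. If the count recovers over the deficiency, as I expect, attribute the gap to the allele combination. If it stays low while the male controls are normal, dsx becomes a more plausible contributor and deserves your remaining time.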